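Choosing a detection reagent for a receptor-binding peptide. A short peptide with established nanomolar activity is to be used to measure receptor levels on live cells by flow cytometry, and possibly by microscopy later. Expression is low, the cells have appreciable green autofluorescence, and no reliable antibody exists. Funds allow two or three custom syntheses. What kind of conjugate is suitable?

Use a biotinylated peptide detected with streptavidin-APC, which is bright and avoids the green autofluorescence. I would order these:

1. Make the biotin conjugate with a PEG spacer, roughly PEG4 to PEG12, at a position known to tolerate modification.
2. Make a direct Alexa Fluor 647 conjugate for microscopy, which also serves if streptavidin obstructs binding.
3. Reserve the third synthesis for another attachment site.

Confirm that each conjugate retains activity within a few-fold of the unlabelled peptide, since a position that tolerates one attachment may not tolerate another. Then titrate from about 1 to 300 nM on ice to limit internalisation. Wash cold, add streptavidin and read promptly with a viability dye. Define background with a 100-fold excess of unlabelled peptide and receptor-negative cells.

If signal washes away, preassemble peptide and streptavidin at 4:1 for avidity, treating the result as relative expression.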